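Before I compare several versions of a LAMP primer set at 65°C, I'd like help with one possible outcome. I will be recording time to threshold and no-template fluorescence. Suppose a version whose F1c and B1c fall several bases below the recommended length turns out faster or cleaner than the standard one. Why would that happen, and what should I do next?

Shorter stems often do improve speed or background, as is established for one gene at thousands of plasmid copies with guanidine. Less primer misfolding and interaction might explain it, or weaker stem pairing might, but neither idea has been tested.

The optimum varies, and standard designs can miss it. Trim both 5′ ends to give 18, 16, 14 and 12 nt stems, initially favoring Tm above 45°C. Follow these and the original for 90 minutes, with replicate positives and four blanks each. Compare low-copy detection separately, then adopt the fastest consistently clean pair that is sensitive enough.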